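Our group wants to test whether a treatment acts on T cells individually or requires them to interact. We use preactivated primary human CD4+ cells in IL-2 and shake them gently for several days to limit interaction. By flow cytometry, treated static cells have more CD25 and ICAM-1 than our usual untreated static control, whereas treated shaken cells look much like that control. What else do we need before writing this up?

You need untreated shaken cells. Shaking alone can reduce both markers, even on preactivated cells given IL-2, so a real response from that lower baseline could look like no response against your static control.

Repeat with each donor's activated cells split four ways: treated and untreated, shaken and static. Keep plates, volumes and densities identical. Measure the markers at the start, after about two days and at your endpoint, taking intensity from all live single cells as well as percent positive.

In untreated wells, log2(shaken / static) gives the baseline shift, which you should expect to be negative. Confirm that yourself, since data are scarce and not consistent across labs. Then compute log2(treated / untreated) under each condition and pair the values by donor. Similar values suggest that the treatment still works during shaking.

Make sure the cells were dispersed and healthy. If both baseline and response are lower, motion, contact and activation could all contribute, so try LFA-1 blockade without shaking before claiming that interaction is required.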